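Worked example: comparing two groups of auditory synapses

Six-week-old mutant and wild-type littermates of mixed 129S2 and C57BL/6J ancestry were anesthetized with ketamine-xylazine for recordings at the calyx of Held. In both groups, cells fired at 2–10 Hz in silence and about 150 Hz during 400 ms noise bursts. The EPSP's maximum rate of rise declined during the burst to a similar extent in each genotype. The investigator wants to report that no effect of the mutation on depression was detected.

That reading is sound. Similar ratios can mislead when cells fire rapidly in silence, as is typical of 129S2 × C57BL/6J F1 hybrids, because the baseline is probably already depressed and little room remains for a difference. Here every cell rests well below 20 Hz, and the groups fire alike, so their ancestry is no reason to rebreed or split the data. Divide each cell's mean strength over the burst's last 50 ms by its pre-sound baseline. Report the genotype difference with a confidence interval, accounting for cells from the same mouse.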